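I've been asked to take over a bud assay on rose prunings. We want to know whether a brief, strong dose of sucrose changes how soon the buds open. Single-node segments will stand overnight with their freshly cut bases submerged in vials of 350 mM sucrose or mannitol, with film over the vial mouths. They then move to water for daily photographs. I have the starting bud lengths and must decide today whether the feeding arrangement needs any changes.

Sugar has to stay dissolved all the way to the tissue for a stated concentration to mean anything. That can fail on a cotton wick, where solutions of 300 mM or more may crystallize despite protection, presumably because water evaporates from the fibers. If I were wicking 350 mM into an intact rose, I would switch to an immersed leaf rachis and recut it after a week.

These segments, though, have their cut bases in the liquid. There is no cotton between the vial and the plant, and 350 mM sucrose, about 120 g/L, is far below saturation in a covered vial. They already have the direct contact that rachis feeding would provide.

So I'll keep both the concentration and the arrangement. I'll assign segments at random, put each into its vial straight after cutting, and add enough liquid to cover the bases until morning. Then I'll transfer them to water and compare time to bud opening between the sucrose and mannitol groups, as planned.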